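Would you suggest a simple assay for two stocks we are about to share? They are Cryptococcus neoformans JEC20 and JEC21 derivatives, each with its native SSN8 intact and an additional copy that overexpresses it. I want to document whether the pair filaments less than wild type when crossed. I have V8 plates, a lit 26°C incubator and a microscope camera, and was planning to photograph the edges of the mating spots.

Most people would spot the two crosses side by side and compare their fringes, and that is the right assay for your stocks.

The trouble with fringes arises when Ssn8 is missing. Those crosses filament ahead of wild type but later show a thinner edge. Labs differ on that result, so people with deletion strains should check their spots against onset and diluted spreads. Whether it reflects a response that finishes early or filaments that are harder to see, it follows from losing the repressor. Both your parents retain it and make extra. Overexpression lowers pheromone induction and filamentation, and ordinary plates show that reduction faithfully.

Grow your two stocks and the wild-type parents on YPD agar at 30°C for 2 days. Resuspend single colonies in sterile water, mix each pair in equal amounts, and spot both crosses on V8. Put them in your lit incubator, and photograph them at the same magnification once wild type has a clear fringe. Expect a smaller fringe from your pair, and record it on the stock sheet as reduced mating filamentation.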